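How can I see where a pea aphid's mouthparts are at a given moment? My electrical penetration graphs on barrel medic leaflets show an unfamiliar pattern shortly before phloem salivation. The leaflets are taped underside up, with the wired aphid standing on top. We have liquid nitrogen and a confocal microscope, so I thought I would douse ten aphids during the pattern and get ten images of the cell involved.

A quick dousing could leave you guessing the cell from an empty track. The stream tends to wash the aphid away and drag its stylets out, and those are your marker of the feeding site.

Mount the leaflet and the wire's contact on one holder that can rotate. Once the aphid has a grip, turn the holder until the insect hangs below. When your pattern appears, keep recording and pour the nitrogen on the top face, so that the blade takes the force while the cold passes through. Cover it at once with powdered dry ice, then cut it into 95% ethanol at −78.5 °C. Allow at least two days there and one at −20 °C before warming slowly. Inspect leaflets even if the body has gone, since it usually snaps off.

Only a third to a half of attempts are likely to retain stylets, so ten images require twenty to thirty freezes, plus spares for dissection. This advice comes from experience with small aphids on melon, so check your own yield in a pilot.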